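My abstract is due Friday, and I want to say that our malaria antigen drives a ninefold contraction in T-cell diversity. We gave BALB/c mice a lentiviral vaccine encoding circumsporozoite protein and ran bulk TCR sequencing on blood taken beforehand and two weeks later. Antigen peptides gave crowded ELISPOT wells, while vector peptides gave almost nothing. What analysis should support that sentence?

Such contractions arise from all expanding clones together, including vector responders that your peptides miss. Empty vector alone can produce a roughly tenfold fall, though evidence across platforms is thin.

To support that sentence, sequence mice given identically prepared and administered empty vector on the same schedule. At equal read depth, compare each animal's log10(diversity after/diversity before) between groups. Only the additional decline supports an antigen effect. Also compare V/J usage and the share held by clones above 1%, which may discriminate better. For Friday, write that the contraction followed immunization and that the antigen's share is unknown.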